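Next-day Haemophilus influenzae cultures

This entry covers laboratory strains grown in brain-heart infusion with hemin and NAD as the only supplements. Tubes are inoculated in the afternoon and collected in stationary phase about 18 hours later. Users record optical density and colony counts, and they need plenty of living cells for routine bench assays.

1. Adjust cooled, autoclaved broth to pH 9.0 with NaOH, then filter-sterilize. Expect roughly four times the survivors of a pH 7.5 start, probably because the base offsets acidic waste.
2. Add supplements just before inoculating, because alkali degrades NAD.
3. Initially, inoculate pH 7.5 and 8.5 tubes equally alongside it, because the evidence for 9.0 is narrow and strains may differ.
4. Plate at harvest on three separate days, and adopt the pH giving the highest viable count. Optical density is unsuitable because it includes dead cells.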